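You might call an HIV protein vaccine useless when it barely rouses rare B cells after injection into mouse muscle, where mRNA succeeds. Yet that protein works in the abdominal cavity. Possibly muscle delivery spoils its structure.

You might also decide that calcium paralyses zebrafish sperm whose membranes have been removed, since calcium-free controls beat at the same ATP concentration. But lower the ATP and, for reasons unknown, the calcium samples beat too. Each apparent failure reflects a common setting that suits only one side.

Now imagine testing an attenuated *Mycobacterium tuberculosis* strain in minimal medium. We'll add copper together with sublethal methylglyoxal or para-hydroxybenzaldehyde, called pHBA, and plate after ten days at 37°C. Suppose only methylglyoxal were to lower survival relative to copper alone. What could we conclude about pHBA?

Simultaneous dosing stands where the injection route and ATP concentration stood, and pHBA may be its casualty. We could say only that pHBA fails on this schedule.

In a virulent laboratory strain, changing the timing can reverse the answer. There pHBA seems protective with copper, yet sensitizes when given a day earlier, while methylglyoxal sensitizes with copper and protects when given earlier. To learn whether our strain agrees, run 24-hour pretreatment beside simultaneous addition for both compounds. Start pHBA at 1.2 mM, verify that it is harmless alone, and give each schedule its own untreated and copper-only controls.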